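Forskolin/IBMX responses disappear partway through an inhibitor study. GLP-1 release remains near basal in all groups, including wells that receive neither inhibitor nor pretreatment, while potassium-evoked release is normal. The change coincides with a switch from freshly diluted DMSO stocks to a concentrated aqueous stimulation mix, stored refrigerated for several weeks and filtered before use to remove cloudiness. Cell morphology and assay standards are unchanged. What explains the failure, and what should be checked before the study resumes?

The forskolin has most likely precipitated from the aqueous concentrate and been removed by the filter. It is poorly soluble in water, especially in the cold, and IBMX may have come out with it. The cloudiness was probably your stimulus. Adsorption to the filter and degradation over several weeks could add to the loss, but the remedy is the same.

Normal potassium-evoked release shows that the cells still contain GLP-1 and can secrete it, while failure in untreated wells rules out the inhibitor as the cause. Potassium bypasses cAMP, however, so that pathway still needs a direct check.

Run one plate comparing vehicle, the stored filtered mix, freshly diluted forskolin/IBMX and high potassium. Use your previous working concentrations, typically 10 µM forskolin and 10 to 100 µM IBMX, with matched DMSO. If the fresh preparation works and the stored one does not, you have your answer.

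If both fail, make new stocks from powder and measure cellular cAMP after 10 to 15 minutes. Should new stocks also fail to restore secretion, thaw an earlier passage. The cAMP result will tell you whether the defect lies in its production or further downstream.

Discard the aqueous concentrate after that comparison, since warming cannot restore what was filtered out. Return to DMSO stocks, for example 10 to 25 mM forskolin and 100 to 200 mM IBMX, in single-use aliquots at -20 °C. Dilute directly into warm buffer on the day, mix promptly and keep final DMSO at about 0.2% or less. Remake anything cloudy. If the aim was to save pipetting, a combined stock in DMSO offers the same convenience.

Resume once fresh mix restores your historical fold stimulation, and make that an acceptance criterion for each plate. Repeat every experiment that used the aqueous mix, including early ones that appeared to work, because the delivered doses are unknown.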